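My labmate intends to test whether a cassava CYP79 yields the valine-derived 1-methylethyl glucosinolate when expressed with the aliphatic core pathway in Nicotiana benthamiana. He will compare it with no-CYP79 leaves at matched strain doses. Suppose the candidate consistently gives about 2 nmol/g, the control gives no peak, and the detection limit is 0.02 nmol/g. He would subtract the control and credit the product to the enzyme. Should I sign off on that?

Subtracting a no-CYP79 control can mislead when that control contains the product at a level near the candidate's, because an active CYP79 can make such background disappear. Here the control would contain none, with a detection limit a hundredfold below the signal. There is no measurable background to lose, so even this small yield can be taken at face value. Sign off on the plan. With those readings, he should subtract as usual and report about 2 nmol/g from adding the enzyme to the aliphatic core pathway.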